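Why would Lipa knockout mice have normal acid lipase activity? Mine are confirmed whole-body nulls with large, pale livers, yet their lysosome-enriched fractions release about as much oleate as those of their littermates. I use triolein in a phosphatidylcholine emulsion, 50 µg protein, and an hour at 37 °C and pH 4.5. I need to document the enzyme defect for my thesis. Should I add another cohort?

More mice are unlikely to help, because the likeliest cause is your emulsion. Lysosomal acid lipase (LAL) is only weakly active unless negatively charged phospholipids are present. Liver also contains unidentified acid lipases that work without them, and phosphatidylcholine alone is the choice for studying those.

Remake the substrate with 300 µM triolein, 45 µM of a 3:1 molar phosphatidylcholine/phosphatidylinositol mixture, and 17 µM bis(monoacylglycero)phosphate. Sonicate the dried lipids into 100 mM sodium acetate, pH 4.5, and add 5% fatty-acid-free albumin. Run your existing fractions on old and new substrates together. Wild types should pull ahead on the new one. Equal totals are not widely documented, so this check matters.

Also split each sample between vehicle, 20 µM Lalistat 2 and 20 µM orlistat. Plot vehicle minus Lalistat as LAL activity, with the absolute resistant rate beside it. Expect Lalistat to inhibit wild types but barely touch nulls, even where totals match, and orlistat to inhibit both. Finally, check lysosomal markers, because those pale livers may fractionate differently.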